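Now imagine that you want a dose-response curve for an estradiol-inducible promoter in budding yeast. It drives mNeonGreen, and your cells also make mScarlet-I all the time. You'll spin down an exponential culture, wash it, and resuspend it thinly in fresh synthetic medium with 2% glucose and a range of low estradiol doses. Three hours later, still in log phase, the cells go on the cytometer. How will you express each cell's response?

You may remember that a sudden medium change can spoil a green-to-red ratio. That happens when yeast go from glucose into carbon-free or minimal ethanol medium, where mNeonGreen fades irregularly and mScarlet-I stays bright. But look at what's in our flask. These cells have plenty of glucose after the wash, and they're growing normally. Both colours remain dependable, and the red one usefully accounts for some cells making more protein than others. So do the ordinary thing. Divide green by red, cell by cell, and plot the median against dose.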